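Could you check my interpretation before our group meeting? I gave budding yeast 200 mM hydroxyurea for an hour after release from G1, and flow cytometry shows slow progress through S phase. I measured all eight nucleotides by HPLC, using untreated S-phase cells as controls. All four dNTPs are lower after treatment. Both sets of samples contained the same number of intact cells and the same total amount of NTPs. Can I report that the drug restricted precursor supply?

Yes, the ordinary reading is right here.

Low values can mislead when dead cells add biomass after losing their nucleotides, or when rising NTPs pull down a dNTP/NTP ratio. Either can conceal the accumulation expected from a drug that slows replication while sparing ribonucleotide reductase (RNR). Your samples match in intact cells and NTPs, so neither distortion is present. Yeast also depends on a class I RNR, which hydroxyurea inhibits, so depletion is what you should expect.

Go ahead with the usual analysis. Divide each dNTP amount by the number of cells extracted, then divide the treated value by its S-phase control. Plot the four fold changes with the variation between independent cultures, and include the absolute amounts and flow profiles. No further correction is needed.

Pool responses differ between laboratories, so confirm the size of each decrease in your own replicates. You can then report that hydroxyurea lowered dNTP pools and slowed replication, consistent with restricted supply through RNR inhibition.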